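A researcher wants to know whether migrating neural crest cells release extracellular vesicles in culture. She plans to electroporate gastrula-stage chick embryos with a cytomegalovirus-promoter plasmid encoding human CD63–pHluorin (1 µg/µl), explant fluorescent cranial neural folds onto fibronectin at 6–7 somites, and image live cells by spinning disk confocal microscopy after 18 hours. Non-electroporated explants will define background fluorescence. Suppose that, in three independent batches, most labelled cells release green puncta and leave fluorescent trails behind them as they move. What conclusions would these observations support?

The reporter is more than a label, since CD63 participates in membrane sorting and a strong promoter can alter vesicle number or cargo. Non-electroporated explants control for autofluorescence but cannot reveal that effect. To overturn the conclusion, however, the construct would have to create shedding in cells that otherwise release nothing. That is unlikely, because vesicle release is widespread among cells. Similar deposits from dim cells, or from cells with an independent membrane label, would confirm the point.

The dye and the surface affect interpretation more. pHluorin is quenched in acidic endosomes but shines on any membrane facing neutral medium, including the plasma membrane. Fibronectin anchors that membrane, so advancing cells can leave retraction fibres, migrasomes and torn fragments alongside secreted exosomes. These could make up much of each trail. Detached, membrane-bound particles still count as extracellular vesicles, but beads on a connected fibre have not yet been released.

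Electroporation and illumination can also produce debris from damaged cells. Yet imaging comes more than a day after the pulses, and dying cells would poorly explain deposits appearing behind most actively migrating cells in three batches.

The observations would therefore support the conclusion that cultured cranial neural crest cells release CD63-reporter-positive extracellular vesicles and deposit membrane along their paths. They would not establish an exosomal origin, native release rates, a role in migration or release in the embryo. Rapid imaging for fusion flashes, together with electron microscopy of unlabelled explants, would help distinguish exosomes from trail-derived vesicles.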